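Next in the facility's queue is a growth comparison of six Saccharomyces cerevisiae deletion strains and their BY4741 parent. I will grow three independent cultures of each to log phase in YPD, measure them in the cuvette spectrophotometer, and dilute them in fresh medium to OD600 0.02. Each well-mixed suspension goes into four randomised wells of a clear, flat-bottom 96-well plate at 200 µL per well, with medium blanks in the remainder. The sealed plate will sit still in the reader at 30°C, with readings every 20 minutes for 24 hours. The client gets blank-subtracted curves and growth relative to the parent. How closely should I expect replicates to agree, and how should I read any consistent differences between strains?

My main question is whether leaving the plate still undermines the readings. Optical density normally describes a uniform suspension, and these cells will sink within the first few hours. What the reader needs, however, is for the cells in its beam to represent the well. A well-mixed inoculum settling onto a flat bottom should form an even layer, and BY4741 is essentially non-flocculent, so that condition probably holds. Adding gentle shaking could even make matters worse by sweeping cells into a central pile.

Oxygen will be limited under the seal, but yeast in YPD mainly ferments while glucose lasts, so the exponential comparison should survive. Later respiratory growth will be restricted, and dense layers will exceed the reader's linear range, which makes the plateau a poor measure of yield. Evaporation and temperature gradients worry me little with a sealed plate and randomised positions. Log-phase starters should also keep differences in recovery small.

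A deletion could alter cell size or separation, changing the signal per cell. A constant change of that kind would mostly shift the curve or its apparent lag while leaving the logarithmic slope alone. Severe clumping would be more troublesome, but nothing here suggests it, and it would probably be evident in the starters and in erratic replicate wells.

I expect smooth curves, with doubling times agreeing within a few percent among wells and roughly five to ten percent among independent cultures, though these are estimates. The earliest points will be noisy because they sit barely above the blank.

I will run the plate as planned, averaging each set of four wells so that each strain has three biological replicates. A difference in exponential slope that recurs across those cultures and clearly exceeds their scatter can go to the client as a real growth difference from the parent in static, sealed YPD.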